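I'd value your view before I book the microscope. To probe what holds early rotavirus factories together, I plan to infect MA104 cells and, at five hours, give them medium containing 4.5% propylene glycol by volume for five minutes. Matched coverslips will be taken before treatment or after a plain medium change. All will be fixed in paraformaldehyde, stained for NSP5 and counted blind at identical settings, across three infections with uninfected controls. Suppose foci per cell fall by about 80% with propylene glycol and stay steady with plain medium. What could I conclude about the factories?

Let me think about what could remove that many foci. The plain medium change covers handling, the untreated coverslips give you the starting count, and blind scoring over three infections makes an 80% fall convincing. So the propylene glycol is responsible.

Since you're staining for NSP5, I do wonder whether the protein could be lost instead of dispersed. But you have only five minutes. Even shutting off translation completely would remove just five minutes of production from a pool built up over hours. Degradation would need a half-life of roughly two minutes to clear 80% of it, which is implausible for a protein that has been steadily accumulating. Leakage would require holes large enough to pass proteins, and propylene glycol is a mild, permeant solvent that cells generally tolerate briefly at this concentration, roughly 0.6 M. Depletion doesn't fit the timescale, so I'd set it aside.

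What can happen within minutes is that the diol changes the solvent enough to weaken the many loose contacts holding an assembly together, letting NSP5 spread into the cytoplasm. A stable aggregate or tightly bonded scaffold would be expected to survive that.

I'd go ahead and book the microscope. With that result, you could conclude that most five-hour factories are rapidly dispersed by propylene glycol and depend on weak, easily disrupted interactions, as expected of liquid-like condensates.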